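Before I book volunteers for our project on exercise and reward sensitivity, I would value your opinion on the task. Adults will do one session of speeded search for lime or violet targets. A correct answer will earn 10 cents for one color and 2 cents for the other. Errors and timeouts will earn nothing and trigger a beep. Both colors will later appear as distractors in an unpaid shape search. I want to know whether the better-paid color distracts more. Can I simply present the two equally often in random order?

What a payoff teaches depends on how answering compares with missing. In your task, a correct answer beats a miss by 10 cents for one color and by 2 cents for the other, so finding either target always pays.

That comparison becomes awkward when a color is meant to punish attention. Correct answers then have to lose money relative to misses, and adding a larger fine for missing would turn attention back into the profitable choice. Such designs call for free misses, matched numbers of correct responses, and a pilot showing that people keep answering and learn the loss. None of your correct answers costs anything, so the conflict does not arise.

Use the ordinary design. Counterbalance which color pays more, shuffle equal numbers of lime and violet trials, and keep the beep. In the shape search, subtract each person's mean correct response time with the 2-cent distractor from that with the 10-cent distractor. Both colors will have been targets, which makes this a fair comparison. Go ahead and book your volunteers.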